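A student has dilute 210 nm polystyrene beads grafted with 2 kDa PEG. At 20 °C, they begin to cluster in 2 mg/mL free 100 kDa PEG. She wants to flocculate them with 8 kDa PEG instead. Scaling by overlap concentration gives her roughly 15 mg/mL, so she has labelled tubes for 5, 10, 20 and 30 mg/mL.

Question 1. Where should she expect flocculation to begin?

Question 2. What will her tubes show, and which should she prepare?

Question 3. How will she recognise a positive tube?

Answer 1. On such grafted beads, short PEG needs roughly 40–50 times the mass concentration of 100 kDa PEG. She should expect onset near 80–100 mg/mL, about six times her estimate.

Answer 2. All four will probably stay dispersed. She should make a 300 mg/mL stock and test 0, 40, 60, 80, 100, 125 and 150 mg/mL. The factor rests on thin evidence, so this series must establish her actual threshold.

Answer 3. Short chains cause rapid bulk separation, so she should look for sediment that redisperses on dilution below onset.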